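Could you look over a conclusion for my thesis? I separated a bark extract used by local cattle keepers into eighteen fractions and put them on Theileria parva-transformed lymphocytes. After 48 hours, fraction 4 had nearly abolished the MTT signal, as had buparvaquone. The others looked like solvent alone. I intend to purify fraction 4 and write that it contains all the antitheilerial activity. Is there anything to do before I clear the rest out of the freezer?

MTT color comes overwhelmingly from lymphocyte metabolism. Fraction 4 could therefore just be poisoning lymphocytes. Meanwhile, another fraction could be removing parasites unnoticed, because host cells can keep dividing for days despite a buparvaquone-sized drop in load. This is known from very few compounds, and only parasite counts will show whether your bark does it.

Keep all eighteen fractions and repeat the exposure, including solvent and 50 ng/mL buparvaquone. Label with DAPI and anti-H3K18me1, and include unstained treated cells because plant constituents can fluoresce. Record lymphocyte numbers and parasite nuclei per lymphocyte, examining 50 or more cells per treatment on three separate occasions.

Divide each fraction's mean nuclear count by the solvent mean and subtract from one. Pursue any reduction exceeding three standard deviations of the solvent controls, however healthy the culture looks. Where lymphocytes also disappear, test uninfected cells for toxicity. Confirm promising fractions at greater dilution and in another infected line.

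For now, write that seventeen fractions left host viability unchanged and that their antitheilerial activity is unknown.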